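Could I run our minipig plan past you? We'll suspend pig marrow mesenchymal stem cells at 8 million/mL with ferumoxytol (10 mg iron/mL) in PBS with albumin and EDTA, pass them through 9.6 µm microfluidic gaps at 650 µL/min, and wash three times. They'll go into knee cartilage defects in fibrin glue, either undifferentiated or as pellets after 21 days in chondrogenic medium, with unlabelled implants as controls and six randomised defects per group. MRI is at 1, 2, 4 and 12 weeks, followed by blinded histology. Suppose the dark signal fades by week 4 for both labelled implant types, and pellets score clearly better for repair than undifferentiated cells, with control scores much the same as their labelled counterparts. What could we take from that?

Squeezing the cells briefly opens their membranes so that ferumoxytol enters, and the iron then darkens T2-weighted images for as long as enough stays in the defect. The signal fades as label is diluted, metabolised or cleared, whether from living cells or dead ones.

I'd wonder whether the squeezing and iron harmed the cells enough to distort repair. But then labelled implants should score worse than unlabelled ones, and yours match for both cell preparations under blinded scoring. Six defects per group could hide a small penalty, but the pellets' advantage also appears without any label, so labelling doesn't explain it.

So I'd take it that chondrogenic pellets repair these defects better than undifferentiated cells at 12 weeks, and that labelling has no evident cost to that repair. MRI gives you an early check on placement and retention, useful at weeks 1 and 2 and largely gone by week 4. Since the signal faded in both the better and the poorer implants, its loss by then doesn't signify graft failure or predict repair quality.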